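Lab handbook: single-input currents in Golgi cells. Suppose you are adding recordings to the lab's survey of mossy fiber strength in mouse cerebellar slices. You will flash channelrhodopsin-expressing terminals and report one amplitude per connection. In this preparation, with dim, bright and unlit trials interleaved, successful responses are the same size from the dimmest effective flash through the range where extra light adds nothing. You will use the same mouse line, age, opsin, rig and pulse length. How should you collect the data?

Use ordinary minimal stimulation. It underestimates strength when successes near threshold are smaller than those on the plateau of the recruitment curve. That does occur at this synapse, but laboratories get different results, so each preparation needs an interleaved comparison with no-light trials. Yours has that comparison, and the sizes match.

1. Confirm that your settings are those used for the comparison. The agreement applies to this synapse, opsin and pulse length, and changing any of them calls for a new test.

2. Obtain a whole-cell recording with inhibition blocked, and monitor series resistance. This keeps inhibitory currents and recording drift out of the amplitude estimate.

3. Center the spot on a labeled terminal and lower the energy until failures are common. Do this afresh at each site, because terminals differ widely in the light they need.

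4. Collect 80–100 trials at 1 Hz. Many will fail, and you need enough successes for a steady average.

5. Score the trials in the same window used for the comparison. A wider window would admit more spontaneous currents.

6. Average the successes and list the failure rate separately. Including failures would make the amplitude depend on how often your chosen light level excites the terminal.

7. If expression is sparse, assess isolation by shifting the spot in 2 µm steps, with 1 ms pulses in 15 µM 4-aminopyridine. Responses should be gone beyond about 7 µm from the most responsive point. This tests for neighbors to the side, though not for those above or below. Leave it until last, since the drug increases excitability and can affect release.

A full recruitment curve at every new terminal would lengthen the recording to arrive at the same amplitude. Enter the mean of the minimal stimulation successes in the survey as that connection's unitary current.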